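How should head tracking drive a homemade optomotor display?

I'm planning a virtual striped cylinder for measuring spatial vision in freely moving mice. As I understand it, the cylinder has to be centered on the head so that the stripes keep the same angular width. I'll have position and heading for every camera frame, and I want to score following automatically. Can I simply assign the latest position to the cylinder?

Each position you record comes from a mouse watching an image placed by its previous movements. If that image shifts too quickly, the mouse appears agitated, and sometimes its reaction causes another shift and another reaction. The sudden motion probably startles it, but jumps from faulty tracking are also a candidate.

So feed the cylinder a moving average of recent positions, while stripe rotation and your scoring headings bypass it. Twenty frames is one workable length, depending on frame rate. Log head and center with real mice in the arena, and stretch the window until those chains stop. This gives normal acuity values, though it isn't proven to beat a better tracker. The cost is a fractional spatial frequency error of up to about the head's offset over the screen distance.

The evidence comes from one four-monitor system and young male C57BL/6J mice. To check yours, interleave one-minute unfiltered, filtered and fixed-center trials, counting startles and loops on video. Unless unfiltered trials are consistently as calm as fixed-center ones, keep the shortest effective window for all groups.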